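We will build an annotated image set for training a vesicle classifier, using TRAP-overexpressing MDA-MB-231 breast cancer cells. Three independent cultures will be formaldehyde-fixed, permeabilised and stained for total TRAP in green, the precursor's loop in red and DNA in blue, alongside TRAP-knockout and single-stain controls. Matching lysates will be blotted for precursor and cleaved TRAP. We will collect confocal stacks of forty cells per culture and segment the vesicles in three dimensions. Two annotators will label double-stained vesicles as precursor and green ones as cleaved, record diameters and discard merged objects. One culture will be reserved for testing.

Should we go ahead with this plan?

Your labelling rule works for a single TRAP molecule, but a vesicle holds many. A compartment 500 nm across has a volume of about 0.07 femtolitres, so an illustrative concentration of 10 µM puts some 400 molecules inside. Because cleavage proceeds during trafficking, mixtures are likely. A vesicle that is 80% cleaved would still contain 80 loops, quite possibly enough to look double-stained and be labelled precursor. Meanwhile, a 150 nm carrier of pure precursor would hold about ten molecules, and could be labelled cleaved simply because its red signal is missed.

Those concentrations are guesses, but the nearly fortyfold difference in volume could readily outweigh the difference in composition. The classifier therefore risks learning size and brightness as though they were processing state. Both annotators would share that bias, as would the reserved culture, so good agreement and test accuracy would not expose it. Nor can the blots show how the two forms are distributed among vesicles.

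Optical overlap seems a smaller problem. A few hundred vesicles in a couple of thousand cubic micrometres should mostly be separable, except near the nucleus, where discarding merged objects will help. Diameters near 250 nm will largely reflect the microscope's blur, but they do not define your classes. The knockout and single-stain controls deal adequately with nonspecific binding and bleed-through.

Counting loops still assumes that the antibody can reach them. Could a large, bright vesicle full of precursor also lack red? A blot unfolds the protein, whereas in a fixed cell its conformation or a binding partner might cover the loop, perhaps only in certain compartments. I cannot tell whether that happens here, but it would mimic cleavage at any brightness, and neither an intensity ratio nor the knockout would expose it. The informative comparison is with cells that contain precursor alone.

Go ahead with the imaging, but label vesicles only as loop detected or loop not detected, leaving dim objects unclassified. Before annotation, identically stain cells that show precursor but no detectable cleaved TRAP on a reducing blot, trying the parental line first. If bright green-only vesicles persist there, the pattern cannot identify cleaved enzyme, and the isoform should stay unassigned. If they appear only in cells with cleavage, that interpretation gains support, although double-stained vesicles may still hold both forms.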